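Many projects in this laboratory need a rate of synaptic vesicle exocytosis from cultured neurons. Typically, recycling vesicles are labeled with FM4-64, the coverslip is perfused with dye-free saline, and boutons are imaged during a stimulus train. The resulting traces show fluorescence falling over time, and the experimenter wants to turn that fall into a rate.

1. Wash with about 1 mM Captisol or Advasep-7, because these scavengers capture dye that flow alone leaves behind.
2. Keep the scavenger flowing through the baseline and every train. This matters most, because FM4-64 can otherwise be retrieved with fused membrane, making exocytosis look slower.
3. Repeat with FM2-10 plus scavenger, since that dye dissociates sooner. If it destains faster, improve clearance before reporting rates.
4. Run FM4-64 without scavenger to measure your own bias, because laboratories disagree and the benefit may not hold everywhere.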